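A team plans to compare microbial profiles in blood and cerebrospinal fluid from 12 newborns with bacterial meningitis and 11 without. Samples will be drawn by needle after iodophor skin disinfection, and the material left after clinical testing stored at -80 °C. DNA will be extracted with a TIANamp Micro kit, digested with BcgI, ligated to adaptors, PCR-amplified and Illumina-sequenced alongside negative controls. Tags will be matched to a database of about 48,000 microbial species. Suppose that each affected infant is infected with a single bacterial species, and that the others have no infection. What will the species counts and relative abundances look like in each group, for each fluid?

Let's start with what is really in the tubes. We have one bacterial species in each affected infant, none in the others, and plenty of human DNA, especially in blood and inflamed cerebrospinal fluid. It is tempting to predict one species at 100% versus an empty profile.

Now we add the DNA from extraction columns, enzymes, water and skin. Iodophor kills organisms without reliably removing their DNA. BcgI cuts that DNA too, the adaptors let us amplify it, and a database of 48,000 species will name much of it. To matter, this background only has to rival the pathogen DNA. Bacteraemic blood may contain just a few to hundreds of organisms per millilitre, and we have only a leftover fraction of that volume, so background can easily win. Heavily infected cerebrospinal fluid can carry orders of magnitude more, although prior antibiotics may lower the load.

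We then convert the microbial tags to percentages. Even a trace of background adds up to 100%, so a sterile sample looks like a community. Negative controls help identify it, but reagent blanks miss what enters during the needle puncture.

So we should expect many species in all four sets, roughly tens per sample and possibly hundreds across the study, depending on depth and filtering. Uninfected blood and cerebrospinal fluid will look broadly like each other and the blanks, with skin and water organisms such as Cutibacterium, Staphylococcus, Pseudomonas or Ralstonia. In affected cerebrospinal fluid, the pathogen should dominate when its load is high, reducing evenness and perhaps the detected species count, but it may be a minority at low load. Affected blood will often resemble control blood, with the pathogen a small share or undetected. We should compare each infant with culture or targeted qPCR, include collection blanks and a quantitative spike-in, and avoid interpreting the shared species as a resident microbiome.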